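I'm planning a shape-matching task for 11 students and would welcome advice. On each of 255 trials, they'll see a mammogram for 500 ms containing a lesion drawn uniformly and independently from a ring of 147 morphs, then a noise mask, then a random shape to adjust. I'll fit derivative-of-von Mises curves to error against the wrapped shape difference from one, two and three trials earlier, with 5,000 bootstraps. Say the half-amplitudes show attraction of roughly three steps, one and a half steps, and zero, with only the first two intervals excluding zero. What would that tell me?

The first thing to settle is whether that curve could appear without any influence of earlier trials. Both the error and the shape difference are calculated from the current shape, and people probably do have fixed biases, such as drifting towards a few distinctive morphs. For those biases to mimic attraction, though, the shape difference would have to carry information about which shape is currently on screen. In your design it carries none. Because the earlier shape is drawn uniformly and independently around a ring, every wrapped difference is equally likely whatever the current shape is. Fixed biases therefore add scatter, but their expected contribution to the curve is flat. The random starting shape for adjustment is likewise unrelated to the sequence.

The fitting has no reason to favour attraction either, provided the amplitude can take either sign. A flexible curve can follow noise, but noise is as likely to look repulsive as attractive, and you have about 2,800 trials. Your three-back result fits this reasoning, since it uses the same errors and the same procedure. An artefact of either would be expected at all three lags.

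As for size, three steps is about 2% of the ring, and it describes the peak pull at the most effective shape difference. The two-back estimate is about half as large, although establishing that those two lags differ requires an interval on their difference. The three-back estimate means that any remaining pull is too small for you to detect.

You would have good evidence of serial dependence in these students' shape judgements. Their reports of a lesion are drawn towards recently seen lesions, by up to roughly three morph steps for the previous trial and one and a half for the trial before that, with no detectable influence from three trials back.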